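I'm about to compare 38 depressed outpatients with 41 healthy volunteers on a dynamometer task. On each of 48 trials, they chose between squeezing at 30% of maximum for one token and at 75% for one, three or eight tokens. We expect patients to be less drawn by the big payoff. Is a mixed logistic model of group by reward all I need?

Some people choose hard on every trial, and they can be roughly three times as frequent among patients. They can make patients seem more industrious at one token while masking a shortfall at eight, and participant random effects may not fix that.

Plot each person's choices, count these responders per group, and apply Fisher's exact test. Findings vary between labs, so this check matters. Then report your model with and without them, deciding in advance which is primary. Because exclusion selects on the outcome, present any disagreement as two findings: how many respond inflexibly, and how the remainder differ.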